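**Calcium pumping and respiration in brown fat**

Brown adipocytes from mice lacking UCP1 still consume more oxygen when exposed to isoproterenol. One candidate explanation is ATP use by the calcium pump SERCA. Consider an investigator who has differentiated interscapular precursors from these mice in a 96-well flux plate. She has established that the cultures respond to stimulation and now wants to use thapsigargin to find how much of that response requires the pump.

The answer depends chiefly on where the response is measured from. Thapsigargin can elevate resting respiration while leaving the stimulated peak intact. Subtracting the elevated rate, or the rate of thapsigargin-only wells, then counts the entire elevation as inhibition.

Recording must therefore begin before the drug arrives. In medium containing glucose and 2% fatty-acid-free albumin, measure the untreated rate, B. Inject 5 μM thapsigargin or vehicle and read every six minutes for about an hour to obtain D. Add 100 nM isoproterenol and follow respiration to its peak, P. Finish with oligomycin, to test ATP linkage, and then antimycin A. Group means give:

Sensitive fraction = 1 − (P − B)thapsigargin / (P − B)vehicle.

A reduced P − B in healthy cells makes dependence plausible, whereas a reduction confined to P − D reflects the shifted baseline.

Expect a fraction near zero in these cultures, although the evidence is limited. Check with SERCA2 knockdown and 20 μM BAPTA-AM, and exclude a respiratory ceiling with FCCP. Combined ATGL and HSL inhibition provides a positive control and should remove most of the response.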